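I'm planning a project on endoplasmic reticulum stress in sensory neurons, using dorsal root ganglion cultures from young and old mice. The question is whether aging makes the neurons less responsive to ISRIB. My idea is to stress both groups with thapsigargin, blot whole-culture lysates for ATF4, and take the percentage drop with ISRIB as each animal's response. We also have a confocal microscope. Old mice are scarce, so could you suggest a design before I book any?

Build the comparison around protein synthesis as well as ATF4. With your present score, a culture could be called unresponsive while the drug was acting in it. This happens in cultured embryonic rat cortical neurons under 100 nM thapsigargin, where 500 nM ISRIB partially relieves the block on translation but removes very little ATF4. Reports from different labs disagree, and it isn't established that adult mouse sensory neurons behave this way, so examine both outputs at both ages.

First, split each animal's cells among vehicle, thapsigargin alone, and thapsigargin with ISRIB. Plate sister coverslips so that each assay has its own. You can rehearse the procedure on young cultures before using any old animals.

Second, measure new protein, giving these coverslips priority over the blot if cells are short. A workable schedule is five hours of treatment followed by a 30-minute pulse of 50 µM homopropargylglycine in medium without methionine. Fix, perform the click reaction, and image single neurons at constant confocal settings.

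Third, fix the remaining coverslips at six hours and measure nuclear ATF4 in neurons identified by MAP2 co-staining. Ganglion cultures contain glia and fibroblasts, which would all contribute to your lysate. Imaging tells you which cells the ATF4 comes from, but you still need the pulse, since in the cortical cultures ATF4 persists within the neuronal nuclei themselves.

Fourth, work out for each animal how far stress shifts each output from vehicle and how far ISRIB shifts it back. Any reproducible recovery of synthesis is a response to the drug. Where it comes with unchanged ATF4, your original score would have missed that response.

Finally, compare the ages on each output separately. If old neurons regain translation while holding on to ATF4, report them as responding to ISRIB with persistent ATF4.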